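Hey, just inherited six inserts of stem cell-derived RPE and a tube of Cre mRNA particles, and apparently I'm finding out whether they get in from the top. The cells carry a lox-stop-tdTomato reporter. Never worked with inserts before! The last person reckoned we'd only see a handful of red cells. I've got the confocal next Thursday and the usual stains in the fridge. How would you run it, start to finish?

I'd dose on Monday, fix on Wednesday or early Thursday, and image whole membranes, because with so few red cells their location matters most. Use four inserts for apical particles, one untreated for reporter leak and autofluorescence, and one dosed after opening junctions with 2 mM EGTA in calcium-free buffer for 15 minutes. Also dose spare sparse reporter cells, if available, to check the particles work.

Keep tips off the membrane and feed both compartments. Measure resistance before dosing and fixing, looking for a stable value of roughly 200 Ω·cm² or more after subtracting a blank. Without an established dose, try 0.5 and 2 µg/mL mRNA on two inserts each, using 100 µL for 6.5 mm inserts or 300 µL for 12 mm. Replace the medium next morning.

Check apical washes for shed red cells, then fix in 4% paraformaldehyde for 15 minutes, permeabilise with 0.1% Triton, block, and stain for ZO-1 overnight, followed by far-red secondary, green phalloidin and DAPI. Wednesday fixation suits this, so dose earlier if you can to allow 72 hours. Cut out the membranes and mount cells towards the coverslip with a spacer.

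Tile each membrane, then take stacks through every red cell in steps of 1 µm or less. Using side views, count those whose nuclei sit among their neighbours' and that share their ZO-1 belt, as a percentage of all cells in the sheet. Score cells at the rim, beside holes or sitting on top separately, since particles can reach their basolateral surfaces even when resistance is good. Red cells on top might also have been extruded after real entry, so compare overlying cell numbers with the untreated insert and try an earlier time point before dismissing them.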